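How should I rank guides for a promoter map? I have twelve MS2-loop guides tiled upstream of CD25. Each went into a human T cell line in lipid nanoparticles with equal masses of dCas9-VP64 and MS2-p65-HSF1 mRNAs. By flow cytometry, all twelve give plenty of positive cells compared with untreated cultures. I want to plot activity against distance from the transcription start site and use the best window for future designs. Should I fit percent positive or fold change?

Positive cells in this assay can come from guide-directed activation or from excess MS2-p65-HSF1 (MPH) acting without a targeting guide. At equal masses, that background can make inactive positions look useful, and dividing by untreated values will not remove it. Neither fit is trustworthy yet.

Fix the ratio first, preferably with a validated CD25 guide. Aim initially for dCas9-VP64 : MPH : guide masses of 0.8 : 0.00625 : 1, roughly 80, 0.6 and 100 ng per 100,000 cells. That figure has a narrow evidence base, so test around it. With each RNA in its own particles, vary only MPH between 0.1 and 100 ng, plus none, pairing every condition with a scrambled MS2-loop guide.

Define specific activation as targeting percent positive minus scrambled percent positive. Use the least MPH that brings this near its peak while leaving the scrambled control near baseline. Package the three together, adjust the total dose and confirm that the control remains low.

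Now rerun all twelve guides and plot specific activation against position. Some apparent hits may disappear.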